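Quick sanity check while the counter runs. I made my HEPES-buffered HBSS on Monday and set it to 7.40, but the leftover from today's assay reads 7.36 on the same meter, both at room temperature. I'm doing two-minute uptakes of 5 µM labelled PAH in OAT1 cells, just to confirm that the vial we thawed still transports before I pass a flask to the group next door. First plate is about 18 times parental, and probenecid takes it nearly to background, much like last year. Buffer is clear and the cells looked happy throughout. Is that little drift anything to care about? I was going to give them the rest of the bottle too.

No, that's nothing to worry about. A difference of 0.04 is within ordinary day-to-day variation in calibration and room temperature, and even if it is real, it won't matter for this assay. Uptake at 18 times parental, nearly abolished by probenecid and in line with last year, shows that the thawed cells are transporting well.

Go ahead and pass on the flask and the bottle, with no pH adjustment. Put the preparation date on the label, and send along today's conditions and counts so they have a benchmark for their first run.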